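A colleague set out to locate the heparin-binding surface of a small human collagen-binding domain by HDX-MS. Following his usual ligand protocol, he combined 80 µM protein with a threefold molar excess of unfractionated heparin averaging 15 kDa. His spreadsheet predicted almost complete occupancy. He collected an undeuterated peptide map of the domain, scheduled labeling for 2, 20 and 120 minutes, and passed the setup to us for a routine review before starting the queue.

The main revision is to reverse which partner is in excess. Full-length heparin accommodates several proteins per chain, binds them rather unselectively and may encourage aggregation. From about equimolar upward, the whole domain could appear protected while spectra and coverage deteriorate. His spreadsheet models none of this, and a digest without deuterium says nothing about protection.

He should remake the sample at five proteins per chain, accompanied by a 2:1 sample and free protein. The required heparin, in mg/mL, is the protein concentration in µM times the chain mass in kDa, divided by 1000 times the ratio. That comes to 0.24 mg/mL for 5:1 and 0.60 mg/mL for 2:1. Since salt weakens the association, he should then demonstrate binding in the labeling buffer, perhaps by gel filtration.

The schedule also starts too late. Limiting heparin may produce only a partial, early drop in uptake, so he needs a measurement within the first 30 seconds.

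A deuterated pilot should compare each mixture with free protein for uptake, coverage and isotope patterns. Widespread protection or disappearing peptides call for less heparin, and an absence of change calls for gradual increases. The full run should use the smallest amount that gives a well-covered, reproducible, local footprint. Any bimodal pattern deserves inspection before averaging, as it could indicate aggregated, tightly bound, or coexisting free and bound protein.

His best candidates will show up with the least heparin and grow stronger with more. Latecomers may be indirect, and incomplete binding means that silent regions cannot be ruled out. A positively charged patch would support direct contact, while a neutral or disordered stretch might reflect induced folding or association between proteins. Key assignments need mutagenesis.

Support for the starting ratio is limited, and outcomes differ among laboratories. He should check it through replicate pilots, allowing that weak binding or physiological salt could require more heparin.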